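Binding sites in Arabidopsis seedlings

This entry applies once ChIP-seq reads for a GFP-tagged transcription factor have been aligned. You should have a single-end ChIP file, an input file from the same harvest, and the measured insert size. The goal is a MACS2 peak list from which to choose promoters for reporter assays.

Most people first supply the input and accept the output. However, patchy input can understate background and multiply weak calls.

1. Run with and without `-c` at `-q 0.05`, fixing `--nomodel --extsize` to the insert size, so only the control differs.
2. Inspect the added peaks separately, because strong shared peaks mask noise. Compare summits with flanks, and motif frequency with matched random regions.
3. Keep the input unless its additions are mostly flat and motif-poor, since evidence for omitting controls is slim. If they are, use the no-control list, excluding obvious input pileups.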